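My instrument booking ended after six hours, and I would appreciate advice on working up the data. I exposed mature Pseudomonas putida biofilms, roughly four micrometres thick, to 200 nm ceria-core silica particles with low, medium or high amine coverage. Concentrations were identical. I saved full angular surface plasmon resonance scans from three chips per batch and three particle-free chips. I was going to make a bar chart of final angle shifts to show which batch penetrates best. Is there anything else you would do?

I would build the figure around minimum reflectivity. During roughly the first eight hours, loosening near the gold can drive the angle down for penetrating and non-penetrating batches alike, so your bars could hide the best one. Particles entering that region scatter light and can fill in the dip well before the angle recovers.

First, fit a narrow window around each minimum to get reflectivity R and angle θ. Avoid stretching each scan from zero to one, which would erase the signal you need.

Next, express both as changes since injection and subtract the particle-free averages. Plot ΔR over time, showing all replicates, and favour the batch whose rise is earliest, largest and sustained beyond their spread. Show Δθ underneath, without treating negative values as detachment. Skip waveguide tracking, since that faint feature may disappear as the total internal reflection edge rounds.

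Finally, obtain confocal depth profiles, because the supporting evidence is slim and particle-induced restructuring can raise R too. Book 24–48 hours next time to see whether the angle eventually passes its starting value.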